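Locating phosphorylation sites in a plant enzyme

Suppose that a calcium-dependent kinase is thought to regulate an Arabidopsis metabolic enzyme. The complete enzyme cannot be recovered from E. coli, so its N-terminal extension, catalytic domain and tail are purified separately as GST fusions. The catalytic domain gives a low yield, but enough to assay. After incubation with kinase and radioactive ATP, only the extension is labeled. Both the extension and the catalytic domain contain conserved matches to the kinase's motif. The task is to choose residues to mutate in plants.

The natural first move is to discard the blank fragments and mutate the extension. However, this selects for regions that behave well in bacteria. A domain that misfolds can hide its sites and give no signal, even though a shorter piece of it is an efficient substrate. How often this happens is not established, so test for it directly.

1. Mark all predicted sites and their conservation, including those within the catalytic fold.
2. For each cluster in or beside that fold, make a longer fragment of roughly 200 residues and a nested one of about 120. This is the step that matters most. Cut into the domain if necessary, preferably in loops, and leave flanking residues around every site.
3. Record each construct's solubility. A clean band says nothing about folding.
4. Assay with the kinase's activator, here calcium, alongside kinase-dead, GST-only and no-substrate controls.
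5. Subtract background and divide by moles of substrate. Advance a region if any fragment covering it shows reproducible, kinase-dependent labeling.
6. Shorten or shift any negative fragment that contains predicted sites, even if another kinase can label it. Set the region aside, provisionally, only when short, soluble versions also fail.
7. Take conserved sites from every positive region into mutagenesis. The bright extension is no reason to demote catalytic-domain sites, because brightness does not measure biological importance.
8. Confirm each site by alanine substitution or mass spectrometry. Since truncation can expose normally buried residues, also seek the modification in enzyme from plants.
9. Test alanine and glutamate versions for rescue of a null mutant. If both fail, either phosphorylation must cycle or the substitutions damage the structure.

Short pieces can mislead if the kinase needs a distant docking site, and they matter less if folded, active full-length enzyme becomes available.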